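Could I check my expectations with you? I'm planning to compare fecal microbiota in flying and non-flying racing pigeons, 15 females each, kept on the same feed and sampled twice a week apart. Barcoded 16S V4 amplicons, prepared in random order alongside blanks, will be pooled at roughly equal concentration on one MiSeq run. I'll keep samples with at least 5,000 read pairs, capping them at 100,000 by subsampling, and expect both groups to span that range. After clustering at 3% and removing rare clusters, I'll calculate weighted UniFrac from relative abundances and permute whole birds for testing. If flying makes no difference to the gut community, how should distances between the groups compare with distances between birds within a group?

They should be about the same, with neither near zero, because individual pigeons differ. Could the twentyfold spread in reads separate the groups artificially? That would need depth to both affect the distances and track flying status. Weighted UniFrac on relative abundances is driven by common lineages, and even 5,000 reads measures a 10% lineage to roughly half a percentage point. Shallow samples mainly miss rare clusters, which carry little weight. Both groups also span the same depths, so the slight extra noise is shared. Leave each bird's distance to itself out of the within-group comparison, and expect overlapping groups on an ordination and, usually, a nonsignificant whole-bird permutation test.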